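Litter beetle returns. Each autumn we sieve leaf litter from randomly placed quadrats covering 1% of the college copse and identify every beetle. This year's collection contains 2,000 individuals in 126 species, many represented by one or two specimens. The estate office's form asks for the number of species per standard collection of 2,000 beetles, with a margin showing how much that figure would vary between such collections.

1. Check which quantity is requested. Fisher's classical variance becomes far too small when attached to a total extrapolated to the whole site, because it ignores how little was sampled. This form asks about a collection of the size we actually took. Nothing is extrapolated, so the classical variance applies.

2. Check that the abundances follow a logseries, since the formula assumes this. Singletons should be about twice as numerous as doubletons. Follow up with a chi-squared test on grouped abundance classes.

3. Solve s = α ln(1 + n/α) for the diversity parameter α, which sets the size of the variance. With s = 126 species and n = 2,000 beetles, α is about 30.

4. Take the standard error as √(α ln 2), about 4.5 species. This limiting form is adequate because n is much larger than α.

5. Multiply by 1.96 for an approximate 95% margin, and enter 126 ± 9 species per 2,000 beetles. Note that the margin assumes independent captures, because clumping can make collections more variable.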